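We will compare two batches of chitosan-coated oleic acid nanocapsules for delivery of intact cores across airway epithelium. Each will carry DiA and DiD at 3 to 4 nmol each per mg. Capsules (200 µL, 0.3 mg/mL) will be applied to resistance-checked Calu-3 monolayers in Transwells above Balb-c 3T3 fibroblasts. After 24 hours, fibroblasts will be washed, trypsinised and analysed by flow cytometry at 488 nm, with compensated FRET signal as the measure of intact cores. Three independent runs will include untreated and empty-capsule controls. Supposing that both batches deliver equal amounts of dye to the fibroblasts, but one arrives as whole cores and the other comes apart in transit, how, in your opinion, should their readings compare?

Let's put rough numbers on how close the dyes are in each case. We apply 60 µg of capsules, carrying about 0.2 nmol of each dye. Inside a core, each is at roughly 3 to 4 mM, which puts the nearest acceptor about 4 to 5 nm from a donor. That is comparable to a typical Förster radius, so whole cores should transfer energy efficiently.

Now we break the capsules. Both dyes are lipophilic, so could they meet again in fibroblast membranes and mimic cores? Suppose 1% of the dose reaches the fibroblasts, which is generous across tight Calu-3 cells. That is 2 pmol of each dye, originally held in 0.6 µg of capsule. Roughly 100,000 fibroblasts offer 5 to 10 µg of lipid, so we get about tenfold dilution, or a hundredfold at 0.1% delivery. To match the cores, we would need delivery near 10%, or most of both dyes confined to a small share of the cell's lipid. Endosomal concentration could give some FRET, but dye released in transit also spreads into epithelial membranes and any serum proteins, arriving gradually and separately. Equal FRET is unlikely.

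We also have a clock running, since cores that arrive whole can break down inside fibroblasts during the 24 hours. That would shrink the difference, but erasing it would require breakdown to be fast compared with continuing uptake. Recent arrivals should still contribute, although low delivery could leave the signal modest.

We should therefore expect clearly higher compensated FRET from the batch arriving as whole cores. The broken batch should read much nearer background, with brighter DiA fluorescence because its donor is less quenched. Single-dye capsules should set the compensation, and giving fibroblasts the two free dyes at matched uptake would show how much residual FRET to allow for.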